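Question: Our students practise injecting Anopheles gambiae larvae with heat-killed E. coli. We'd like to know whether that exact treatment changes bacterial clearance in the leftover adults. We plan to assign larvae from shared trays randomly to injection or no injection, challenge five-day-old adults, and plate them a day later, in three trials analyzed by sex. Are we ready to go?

Best answer: Differences between rearing trays would be the usual worry, but randomizing within them takes care of it.

Your plan resembles one that misleads, in which a short-lived substitute is used to judge what a lasting exposure does. Live E. coli injected into larvae improves adult clearance, while killed cells do essentially nothing, probably because they don't persist through metamorphosis. Anyone using them to represent infection would miss a real effect.

That mistake requires the dead cells to represent something else, however, and yours are themselves the subject. If they disappear and leave clearance unchanged, that is the correct answer to your question. Run it as written, with the students' usual preparation and dose, and report the result as the effect of that heat-killed injection.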